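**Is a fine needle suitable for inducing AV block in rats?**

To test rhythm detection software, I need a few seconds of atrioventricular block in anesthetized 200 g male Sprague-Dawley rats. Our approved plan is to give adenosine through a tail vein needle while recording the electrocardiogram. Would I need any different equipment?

**Best answer:** No. The needle that causes trouble in such rats is an electrosurgical one, buried in the heart at 20–25 W to create lasting block. It often sticks and produces lethal bleeding, although labs' results differ enough that its users should check locally. Yours sits in a tail vein and carries no current. Adenosine suppresses nodal conduction briefly and clears within seconds, which suits your purpose. Record a baseline, give the approved dose as a rapid bolus, flush, and keep recording until conduction returns. Use the setup you have.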